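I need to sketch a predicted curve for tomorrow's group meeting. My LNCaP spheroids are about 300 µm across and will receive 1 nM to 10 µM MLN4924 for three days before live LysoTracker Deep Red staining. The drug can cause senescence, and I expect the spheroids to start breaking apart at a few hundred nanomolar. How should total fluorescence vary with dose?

Draw a sigmoid descending from 100% of vehicle, with no senescence peak. Deep Red marks viable outer cells, and its total closely follows ATP. Arrest barely increases mean brightness, while reduced growth pulls the total down.

Place the midpoint roughly threefold below the disintegration dose, which on your estimate means several tens to about a hundred nanomolar. Holding the curve high until visible death puts the decline too late. If arrest and killing separate widely, draw two downward steps. Evidence is narrow and covers only short exposures, so verify against ATP in the same wells.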